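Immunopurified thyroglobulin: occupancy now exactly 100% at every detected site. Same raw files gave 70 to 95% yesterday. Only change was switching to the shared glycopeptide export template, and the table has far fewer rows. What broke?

The shared template is almost certainly filtering out the unglycosylated peptides. Occupancy then becomes glycosylated signal divided by itself, which is always 100%. Your raw data should be fine.

Copy the template, remove any filter requiring a glycan or modification, and export again. Alternatively, use yesterday's settings. To confirm, take a site that was near 70%, look for its unmodified peptide in both tables, and check that restoring it recovers yesterday's value.

If those rows are present, check whether the calculation ignores blank glycan or site fields. If they return but the numbers still differ, compare score and intensity cutoffs.

Save the corrected version as a separate occupancy template, and tell the shared template's owner, since other people's occupancy results could be affected too.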